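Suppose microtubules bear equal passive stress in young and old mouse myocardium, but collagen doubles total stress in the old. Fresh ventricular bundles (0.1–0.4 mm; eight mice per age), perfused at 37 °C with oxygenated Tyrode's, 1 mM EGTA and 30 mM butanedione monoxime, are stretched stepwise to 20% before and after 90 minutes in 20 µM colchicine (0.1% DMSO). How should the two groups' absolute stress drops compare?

Colchicine subtraction is simplest in isolated myocytes, where the drug has free access and no collagen shares the load. In your bundles it also requires that the drug reach the core and that the matrix behave the same on both stretches.

Access should be adequate. The diffusion distance is at most 0.2 mm, which a small molecule covers in roughly minutes, even allowing for fibrosis. Colchicine relies on microtubule turnover, but fresh, oxygenated tissue at 37 °C provides that, and 20 µM for 90 minutes is a substantial exposure. Some stable microtubules may survive, although the old tissue would need a markedly larger resistant fraction to alter the comparison.

The matrix could soften between stretches, adding more to the drop in collagen-rich bundles. A 5% loss of total stress would add an age difference equal to 5% of young stress, which matters if the microtubule share is small. However, 20% from slack is around the physiological range, EGTA and butanedione monoxime suppress contracture, and softening occurs mostly in the first cycles. Preconditioning until curves repeat should leave little, which a few DMSO-only bundles can confirm.

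Collagen and myocytes bear load essentially in parallel, so at matched strain the extra collagen does not change the stress lost with the microtubules. You should see about equal absolute drops in both groups, with the percentage drop in the old about half that in the young. Compare them at matched starting sarcomere length, stretch rate and time after each step.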